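Finding a label does not establish that its source is present, because labels can change hands or survive the structure that held them.

In mixed immune cultures, natural killer cells take the surface protein CD3 from activated T cells that they touch. Since CD3 normally identifies T cells, the recipients are wrongly excluded unless they are recognised by an independent marker.

In mouse muscle, recently injured nerve endings can retain stainable fragments of their internal skeleton. They look preserved by intensity, and the damage emerges only when continuous branches are distinguished from scattered pieces.

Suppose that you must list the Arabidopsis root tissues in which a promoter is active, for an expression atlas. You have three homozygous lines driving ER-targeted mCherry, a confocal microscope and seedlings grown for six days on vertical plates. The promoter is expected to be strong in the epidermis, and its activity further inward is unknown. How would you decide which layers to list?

The task requires tracing a stable signal back to its maker, and any transfer will add false makers to the list.

- **Source:** the T cell or intact nerve ending corresponds to the expressing epidermis.
- **Misleading signal:** borrowed CD3 or leftover fragments correspond to reporter in silent inner layers.
- **Better evidence:** an independent marker or branch shape corresponds to a second reporter or subcellular pattern.

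The nerve fragments stay in place, but an ER-targeted mCherry construct can produce free protein that travels through plasmodesmata. It can make the cortex look weakly active in all three lines.

1. Image thin sections through nuclei, setting exposure for the dim layers.
2. List layers showing an ER network and a ring around a dark nucleus.
3. Record filled nuclei and cytoplasm, fading inward, as probable import, without excluding weak expression.
4. Check the boundary with ER-targeted CFP or a bulky tandem fluorophore under the same promoter, at comparable sensitivity.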